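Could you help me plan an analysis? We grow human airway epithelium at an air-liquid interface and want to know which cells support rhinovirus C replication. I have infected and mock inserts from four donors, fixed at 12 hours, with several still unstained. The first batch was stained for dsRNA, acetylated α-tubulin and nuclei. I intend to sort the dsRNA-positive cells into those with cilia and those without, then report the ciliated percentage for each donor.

That count would probably make the virus look more common in non-ciliated cells than it is. By 12 hours, infected ciliated cells can lose apical acetylated tubulin while keeping the ciliated-lineage transcription factor FOXJ1. The tubulin disperses through the cell, so sharper imaging will not help, and a Western blot can look normal. Let FOXJ1 decide identity. The receptor CDHR3 is no substitute, because it declines too.

1. Stain the spare inserts with anti-dsRNA J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200). Both are mouse antibodies, so use isotype-specific secondaries. Apply directly conjugated anti-acetylated tubulin last, and include a nuclear stain.
2. Set the FOXJ1 threshold by comparing tufted and untufted cells in each donor's mock.
3. Collect full-depth stacks at steps of 1 µm or less. Match each dsRNA signal to its nucleus in orthogonal views. Most signals are perinuclear, but expect roughly a fifth to form a peripheral ring with the nucleus displaced apically.
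4. Call every FOXJ1-positive cell ciliated, tuft or no tuft. Separately record tubulin as apical, dispersed or absent.
5. Call cells with neither FOXJ1 nor a tuft non-ciliated. Count clearly tufted FOXJ1-negative cells as ciliated, but flag them. List untraceable cells separately.
6. For each donor, divide ciliated infected cells by all scorable infected cells. Repeat using tufts alone to see how much that criterion misses.
7. Because immature cells also express FOXJ1, compare the share of FOXJ1-positive cells lacking tufts among infected cells, uninfected neighbors and mocks. An excess among infected cells, especially with dispersed tubulin, favors damage.

The evidence rests on genotype C15 and few donors, mainly at 12 hours, and other labs' results are mixed, so treat steps 6 and 7 as your own test. If many infected cells are flagged, question FOXJ1's stability. Shed cells escape both counts, and lost staining does not prove that cilia were shed.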